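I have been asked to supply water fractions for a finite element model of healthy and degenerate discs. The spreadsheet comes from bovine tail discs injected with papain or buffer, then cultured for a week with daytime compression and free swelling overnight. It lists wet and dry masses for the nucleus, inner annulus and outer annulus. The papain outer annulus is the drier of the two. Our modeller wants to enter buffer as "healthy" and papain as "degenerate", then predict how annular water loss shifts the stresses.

Before I label anything healthy, I need to know what culture did to it. Stripped outer annulus can take up medium, so the buffer discs may be swollen while the papain discs remain near native. We would then be simulating a water loss that never happened.

I need day 0 discs from the same animals. If none were sampled, I will randomize discs from each new tail to day 0, buffer and papain, wash them alike, and sample day 0 at dissection. Water (%) is 100 × (wet − dry)/wet after lyophilizing to constant mass. For each region, I will estimate all three pairwise differences, accounting for animal and adjusting the intervals for multiple comparisons.

Day 0 supplies the healthy parameter. I will model annular water loss only to the extent that papain falls below it, and call them matched only if the interval fits a margin set beforehand.

Evidence for this swelling is thin and labs disagree, so our own buffer minus day 0 difference must settle whether it happens here.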